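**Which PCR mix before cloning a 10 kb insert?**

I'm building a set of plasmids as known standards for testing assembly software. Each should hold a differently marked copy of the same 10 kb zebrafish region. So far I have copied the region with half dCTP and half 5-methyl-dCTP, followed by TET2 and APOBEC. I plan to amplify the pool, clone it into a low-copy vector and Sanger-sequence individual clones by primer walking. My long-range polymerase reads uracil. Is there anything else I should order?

**Best answer**

Order more 5-methyl-dCTP, because it belongs in this PCR as well. With just the four usual dNTPs, a 10 kb TET2/APOBEC product can leave you with no band to clone. Including it can make the same template amplify well, and your marks stay put because it still pairs with G.

Check that your enzyme incorporates it, then try 100 µM 5-methyl-dCTP, 100 µM dCTP and 200 µM each of the rest. Use about 2 mM magnesium and 0.3 µM of each primer, and allow 10–15 minutes per extension at 65–68 °C. The supporting evidence is thin, so run a plain-dNTP tube next to it. Pull samples between 15 and 30 cycles and keep the first with enough full-size DNA. For a faint band, change the ratio of the two cytosine nucleotides before touching the extension temperature.

Your insert will come out methylated. That can block some restriction enzymes, so check yours or use an assembly method without digestion. Transform a strain lacking McrA, McrBC and Mrr, such as DH10B, since those systems attack methylated DNA.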